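## The canalicular center is the weaker readout

When you measure transporter internalization from confocal line profiles across bile canaliculi, the center looks like the obvious place to read membrane signal. Yet ratios that leave it out work better than ratios that use it. For Bsep in bile-duct-ligated rat liver, transporter signal at the tight junctions divided by nearby cytoplasmic signal separates cholestatic from control tissue more sharply than center ratios do.

Center/cytoplasm detects the change, but less strongly. Center/junction misses it. The intuitive fraction of total signal inside the canaliculus discriminates much less well on automatically selected profiles and misses the change on hand-drawn ones. Take notice whenever your score relies on the middle of a narrow lumen in a thin optical section.

A likely explanation is that, in a slice about 0.5 µm thick, a dim center can be either open lumen or microvilli that have lost transporter. Alternatively, junction ratios could gain some separation from changes in canalicular shape.

## Measure at the Zo-1 peaks

1. Co-stain for the junction marker Zo-1 and automatically extract perpendicular profiles across straight, unbranched canaliculi. Profiles 8 µm long and 0.3 µm wide, with 0.1 µm pixels, are workable.
2. Filter on Zo-1 alone for cleaner average traces. Workable cutoffs are peaks 0.8–2.5 µm apart with heights within 15%, a valley below 20% of the lower peak, and flat tails.
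3. Rank the survivors equally by peak symmetry and valley depth, and keep the best 20–30 per image. This sharpens group separation. Without this step, a junction ratio can show a difference even between two controls.
4. Sum transporter signal over both sides in three zones, omitting the center. M is a 0.5 µm window on each Zo-1 peak, N is a 0.5 µm cytoplasmic window close to the membrane, and F is a 1 µm window deeper in the cytoplasm.
5. Calculate **M/(N + F)**, which falls with internalization. M/N and M/F also work well.

On automatically selected profiles, these ratios also beat the customary whole-profile variance. On hand-drawn profiles, variance does best, although junction ratios still beat center ratios.

## Choosing a score for your transporter

For other transporters, triggers, species or tissues, do not assume that this ranking holds or that center ratios are safe. Calculate junction/cytoplasm, center/cytoplasm and variance from the same profiles in a few control animals and a few with known internalization. Try the junction ratio first, but adopt whichever measure best separates the groups while controls agree.

In the system described above, use M/(N + F) for automatically selected profiles and variance for hand-drawn ones.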